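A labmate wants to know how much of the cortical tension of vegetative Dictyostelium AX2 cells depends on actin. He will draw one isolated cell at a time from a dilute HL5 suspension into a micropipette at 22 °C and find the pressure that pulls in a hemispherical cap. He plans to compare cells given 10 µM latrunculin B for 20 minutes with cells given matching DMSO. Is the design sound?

Each measurement is made on one isolated cell, and the readout is the mechanics of its own cortex. That settles whether latrunculin B is suitable.

The drug does cause trouble in vegetative AX2 cultures when it is meant to eliminate tunneling nanotubes. At this dose it makes those connections more than ten times as common, so an experiment needing unconnected neighbors calls for cytochalasin D, checked for tube loss and cell recovery. Here there is no neighbor attached, and no conclusion depends on tube number. Latrunculin B still sequesters actin monomers and weakens the cortex, which is exactly the perturbation he wants.

He should keep the drug in the bath during aspiration, because its effects reverse on washout, and use the same DMSO level in both groups. Tension follows from the usual relation, T = ΔP / [2(1/Rp − 1/Rc)], where ΔP is the critical suction pressure, Rp is the pipette radius and Rc is the radius of the cell outside it. He should go ahead with latrunculin B as planned.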